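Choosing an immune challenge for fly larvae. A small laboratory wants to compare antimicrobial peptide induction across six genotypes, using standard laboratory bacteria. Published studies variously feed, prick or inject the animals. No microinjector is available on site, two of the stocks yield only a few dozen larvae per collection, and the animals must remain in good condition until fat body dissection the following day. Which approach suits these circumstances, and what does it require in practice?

Septic pricking suits this best. It needs no injector, reliably induces a systemic response, and spares most larvae once practised.

- Pellet overnight cultures and resuspend in PBS, starting at an OD600 of 10 and piloting the dose for each species. Use Escherichia coli for the Imd pathway (read out by Diptericin), Micrococcus luteus for Toll (Drosomycin), or a mixture.
- Rinse early, feeding third instars, which will not pupariate overnight, dip them in the bacteria, and transfer to 50 µL of mineral oil on stacked Parafilm. Oil helps retain the gut and fat body, which often burst out in aqueous drops.
- Under the oil, just pierce the posterior flank with a sharp tungsten needle or 0.1 mm minutien pin. A dark spot later confirms the wound.
- Keep all groups, including controls, in oil on ice for ten minutes. Discard larvae with protruding tissue.
- Recover at 25 °C on agar with yeast paste in a humid box, since larvae dry out easily.
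- Aim for at least three pools of five to ten per genotype and treatment, with unchallenged controls and about a third extra for losses.

Yield is uncertain, so practise and count intact survivors on a plentiful stock, then build replicates over successive collections with all genotypes in parallel. Drosomycin is strong the next day, whereas Diptericin peaks earlier, so add a 6 hour sample if numbers allow. Sterile pricks will separate injury from infection.

Feeding Ecc15 is better for studying natural gut infection, but fat body responses vary more between animals. Injection is worth arranging elsewhere only if a defined dose is essential.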